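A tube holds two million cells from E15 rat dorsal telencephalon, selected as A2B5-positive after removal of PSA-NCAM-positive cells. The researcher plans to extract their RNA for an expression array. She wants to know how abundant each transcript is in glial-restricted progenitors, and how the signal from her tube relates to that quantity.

Lysis pools every cell. Assuming equal RNA per cell, the signal is S = pG + (1 − p)N, where p is the progenitor fraction and G and N are progenitor and neuronal expression. Here p is only about 0.2, because postmitotic neurons share the selected phenotype. Re-sorting retains both populations.

Raising p requires properties that differ, namely adhesion and survival. Culture for about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, passaging twice and discarding unattached cells. When βIII-tubulin becomes undetectable, S approximates G for culture-expanded progenitors.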